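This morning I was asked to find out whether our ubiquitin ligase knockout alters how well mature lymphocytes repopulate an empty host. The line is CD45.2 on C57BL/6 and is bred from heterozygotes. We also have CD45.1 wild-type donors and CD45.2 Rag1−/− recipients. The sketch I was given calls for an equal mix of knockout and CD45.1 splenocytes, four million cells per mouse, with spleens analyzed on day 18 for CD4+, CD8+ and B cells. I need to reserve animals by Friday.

What would I see if the ligase did nothing? I can't assume an even result. In these recipients, normal CD45.2 CD8+ cells may end up at a half to a tenth of their CD45.1 partners. CD4+ and B cells can stay level all the while, so they won't serve as internal controls. I could report a false CD8 defect or overlook a real advantage, and adding recipients would only make the wrong answer more precise.

The booking therefore needs a second arm in every run. I'll mix cells from wild-type CD45.2 littermates with the very same CD45.1 suspension, keeping host stock, sex, cell dose and harvest day identical.

I'll stain both mixtures before injection to get a starting ratio for each lineage. After harvest, each mouse gets a score per lineage: L = log2[(CD45.2/CD45.1 recovered)/(CD45.2/CD45.1 injected)]. Background alone might put the CD8+ score around −1 to −3.3.

My estimate of the ligase effect will be the knockout arm's mean L minus the littermate arm's, which assumes that background and gene effects multiply. I'll fit genotype with experiment as a block and report the confidence interval.

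The bias rests on thin evidence and varies widely, so my own controls must supply the baseline and the spread for sizing later groups. Ordering CD45.1 hosts is no shortcut, since I don't know what the bias does there.

If a difference remains, I'll cross the knockout onto CD45.1 and see whether the effect follows genotype. Giving CD45.2 knockout and littermate cells to separate hosts would be quicker, though it could miss a defect that needs competition. I'll also need cell counts and division and death measurements before writing anything about expansion.

Should the littermate arm fail, I'll record any CD8 skew as confounded with congenic background and repeat the run.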